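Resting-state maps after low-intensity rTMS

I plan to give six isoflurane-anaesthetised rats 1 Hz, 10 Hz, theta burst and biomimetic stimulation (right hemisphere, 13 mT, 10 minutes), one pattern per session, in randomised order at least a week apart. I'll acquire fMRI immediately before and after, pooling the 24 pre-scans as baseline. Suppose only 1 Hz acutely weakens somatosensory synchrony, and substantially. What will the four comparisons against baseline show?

Since each rat comes back four times, I first wonder whether stimulation leaves something behind. Ten minutes at 13 mT is a single weak exposure, and I would expect its effects to fade over hours, or at most days. Even if some lasted, random ordering means that on average three eighths of my baseline scans follow a 1 Hz session, compared with half of the post-scans for each other pattern. That mismatch is only an eighth of the persisting effect, though six rats may be less evenly balanced. Carryover would have to be large and durable to mislead me, and the pre-scans would reveal it.

Isoflurane does more than keep the rat still. It dilates vessels, depresses breathing and alters cortical synchrony, and every post-scan comes later in the anaesthetic than its baseline. Pooling does not remove that difference. However, drift over a few tens of minutes at a steady dose, with temperature and breathing maintained, is likely to be modest beside a substantial stimulation effect. It would also be shared by all four patterns, so it would not single out 1 Hz. Any effect of repeated weekly anaesthesia is spread across patterns by the randomisation.

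Then there is the coil and its placement. At this field strength I expect little heating or clicking, and no evoked twitching. Positioning it could shift the head or briefly stimulate the whiskers, but that handling is common to every session, and registration should deal with small displacements.

I therefore expect the 1 Hz comparison to show clearly reduced somatosensory synchrony, while 10 Hz, theta burst and biomimetic stimulation show no comparable reduction and stay near baseline on that measure. I would test the contrasts directly, keeping rat and session in the model because the 24 baselines come from six animals, and confirm specificity by comparing the pre-to-post change for 1 Hz with the other three.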